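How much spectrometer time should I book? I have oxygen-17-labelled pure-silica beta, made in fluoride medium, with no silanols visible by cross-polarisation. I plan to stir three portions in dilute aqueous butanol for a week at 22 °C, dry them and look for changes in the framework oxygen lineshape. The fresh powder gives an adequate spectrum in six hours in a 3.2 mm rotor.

Best answer: Your six hours applies only if the label stays put through a week beside a huge pool of the unlabelled element. A solid that repels a liquid may still admit traces, and if these break and remake its bonds, the label leaks away while the lattice stays standing.

Here the pool is your solvent, so I suspect that eighteen hours will leave you with three noisy spectra, in which small lineshape changes are lost.

Several hydrophobic pure-silica zeolites exchange roughly 10–50% of their oxygen in a week of stirring in water, and undetectable silanols are no protection. I have no figure for beta, and diffraction won't supply one. Before booking, give a small portion the full treatment, dry it, and compare its short-flip-angle oxygen-17 intensity per milligram with that of the fresh powder. If it has lost a fraction f, multiply your time by 1/(1 − f)². A 10% loss means about seven and a half hours per sample, while losing half means twenty-four.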